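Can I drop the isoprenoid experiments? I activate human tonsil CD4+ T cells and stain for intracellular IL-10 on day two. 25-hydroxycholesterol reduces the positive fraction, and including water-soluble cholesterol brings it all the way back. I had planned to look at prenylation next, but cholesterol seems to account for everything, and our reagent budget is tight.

Dropping them now could discard the intermediates on the basis of wells in which the cells were making them again. Although cholesterol is expected to deepen feedback repression, giving it alongside 25-HC can switch SREBP-2 target genes back on. Even a complete rescue may just mean that the inhibition has gone.

Spend the money on one qPCR experiment first. For each tonsil, prepare vehicle, each sterol separately and the pair, then assay HMGCS1, FDFT1, DHCR7 and LDLR. Subtract the reference Ct from each target Ct to get ΔCt, take 2^(−ΔCt), and scale to that tonsil's vehicle.

The sample with both sterols decides it. Low transcripts with normal IL-10 favour your reading. Recovered transcripts leave you unable to tell whether you supplied cholesterol, restarted synthesis or neutralised the oxysterol.

In that event, titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. If you see suppression that mevalonate reverses, ask whether prenyltransferase inhibitors copy it and whether farnesyl or geranylgeranyl pyrophosphate relieves it. Prenylation may well prove irrelevant, but those are the experiments that would show it.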